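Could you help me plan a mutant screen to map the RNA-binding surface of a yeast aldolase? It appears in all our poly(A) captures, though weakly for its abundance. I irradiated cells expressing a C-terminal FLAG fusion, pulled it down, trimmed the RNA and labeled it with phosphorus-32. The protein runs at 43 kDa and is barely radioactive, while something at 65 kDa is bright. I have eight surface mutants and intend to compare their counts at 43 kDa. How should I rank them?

First establish which form binds RNA. The 65 kDa band could be a minor form of your aldolase, in which case your ranking would ignore most of the signal.

Repeat the wild type with 1 M NaCl washes, including inputs, unirradiated cells, an untagged strain and a known binder. Image the entire membrane, then probe it for FLAG with short and long exposures. Look for a FLAG band under the 65 kDa label, with both absent from the untagged strain. Unmatched label may belong to a partner.

If that FLAG band appears without UV, crosslinked RNA does not explain its position, although it could have formed in the extract. Exclude cleavage by varying lysate incubation and protease inhibitors, particularly if smaller labeled bands turn up. If it requires UV, titrate the RNase and consider a crosslinked partner.

For each mutant, divide each species' background-subtracted counts by its own unsaturated FLAG signal, and measure its share in the input. Rank these separately, since a mutation might deplete the labeled form without touching its binding surface. Keep scoring 43 kDa too, because its RNA may simply label poorly.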